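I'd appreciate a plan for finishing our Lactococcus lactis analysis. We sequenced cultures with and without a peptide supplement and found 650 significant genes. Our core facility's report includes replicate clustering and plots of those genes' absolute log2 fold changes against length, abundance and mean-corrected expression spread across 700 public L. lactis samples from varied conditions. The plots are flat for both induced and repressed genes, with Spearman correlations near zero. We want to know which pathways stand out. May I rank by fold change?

Yes, the ordinary ranking suits these data.

Bacterial fold changes often rise with transcriptional plasticity, meaning how widely each gene varies across conditions in general. When they do, enrichment favors habitually variable pathways and overlooks constrained ones, and it helps to regress plasticity out before ranking.

Your facility's last plot addresses exactly that concern. Mean-corrected spread across a large, varied collection from the same species measures plasticity, and your fold changes are unrelated to it in either direction. There is no trend to remove, so an adjustment would only add fitting noise.

Sort the genes by signed log2 fold change, from highest to lowest, and run preranked gene set enrichment analysis with your pathway annotations. Make sure the gene identifiers match, and choose the adjusted P cutoff beforehand, for example 0.1. Inspect the genes driving each hit to see whether it reflects a broad response or a single operon. Report a Wald-statistic ranking alongside it, and confirm the pathways central to your conclusions with an independent assay.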